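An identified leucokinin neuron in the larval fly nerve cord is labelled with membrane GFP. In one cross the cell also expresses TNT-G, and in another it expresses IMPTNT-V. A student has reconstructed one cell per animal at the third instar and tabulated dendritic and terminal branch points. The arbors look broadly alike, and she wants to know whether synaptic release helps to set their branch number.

Concluding that similar arbors mean release is irrelevant would overlook the possibility that both arbors have changed. IMPTNT-V can shift branching slightly, perhaps because some activity survives its inactivation.

To see the consequence, let R be the mean count with GFP alone. Active toxin adds an effect E, so T = R + E. Suppose the inactivated line produces a fraction f of that effect, so I = R + fE. Then T − I = (1 − f)E. A small difference can arise from a small E or from an f near one, and these two crosses cannot tell which.

The student should therefore rear a driver-plus-GFP cross beside the other two, in a matched background. For dendrites and terminals separately, T − R then estimates E, I − R estimates fE, and T − I estimates the remainder. Each needs a confidence interval, and the control counts as neutral only when its interval excludes meaningful shifts. There is no standard f, since the published evidence covers just one cell type. Any change should also be tested with Kir2.1 before it is ascribed to silencing.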